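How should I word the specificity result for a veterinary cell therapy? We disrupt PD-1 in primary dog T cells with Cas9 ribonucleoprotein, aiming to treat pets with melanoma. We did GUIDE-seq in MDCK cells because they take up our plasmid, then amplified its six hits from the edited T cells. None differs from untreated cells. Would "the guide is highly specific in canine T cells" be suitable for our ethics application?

For now, write, "Six sites nominated in MDCK cells had no detectable indels in T cells; other sites could be edited above our detection limit," and give that limit.

A kidney line expressing Cas9 for days sounds like the harsher test, yet it can leave out sites that get edited in T cells. Uncommon breaks may escape tagging, and differences in chromatin, repair or delivery may change which sites are favored.

To support more, scan the dog genome for matches with up to three mismatches in the 19 bases nearest the PAM. Add every match to your six, whatever it showed in MDCK. Then deep-sequence the full set in dog T cells prepared exactly as for treatment, using each animal's unedited cells to set background at each site. Check faint signals in additional dogs. If any hold up, try high-fidelity Cas9 and recheck those sites, knockout efficiency and viability.

The evidence for such misses is thin and does not tell us their frequency in dogs, so your panel is the check. Even that is not exhaustive, and short amplicons overlook large deletions and rearrangements.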